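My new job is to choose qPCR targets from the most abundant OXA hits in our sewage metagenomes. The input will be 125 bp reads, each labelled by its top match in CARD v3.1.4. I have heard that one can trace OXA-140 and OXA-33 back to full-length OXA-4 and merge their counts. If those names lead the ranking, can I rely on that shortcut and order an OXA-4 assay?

If I leave the ranking alone, I risk buying three assays for one gene. Reads that assemble into OXA-4 land mostly on its shortened copies, OXA-140 and OXA-33, and on OXA-31.

Still, I can't assume the shortcut names the right allele. Relatives share stretches with those copies and might earn the same labels. After aligning the family to check lengths and overlaps, I'll simulate 125 bp reads separately from OXA-4 and each close relative, including OXA-1 and OXA-31, and feed them through our pipeline. If the short labels come only from OXA-4, merging is worth a try. I'd count each read once, note the merged names, and rerank with OXA-4 as my candidate.

I'll also assemble each sample, which gives me another reasonable line of evidence, and check complete genes for reference coverage and close runners-up.

I'll order an allele-specific assay only with a complete gene or reads over the distinguishing positions behind it. Failing that, I'll target a conserved stretch and call it an OXA-1 family assay.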